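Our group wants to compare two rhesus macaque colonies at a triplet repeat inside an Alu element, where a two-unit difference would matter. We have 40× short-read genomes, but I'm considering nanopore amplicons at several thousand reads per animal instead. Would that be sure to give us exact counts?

No. Depth cannot remove systematic bias. Short reads alone are also a risk: at the Alu-embedded human FXN repeat they can miscount or lose longer normal alleles, though your locus may behave differently.

First size 12–24 animals by calibrated capillary analysis, including likely long-allele carriers and apparent homozygotes. Compare the short-read calls using identical repeat boundaries, and keep them if they are precise enough. If they miss alleles or err unpredictably, move every animal to amplicons, hold the basecalling model fixed, and check those counts against the capillary sizes too.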